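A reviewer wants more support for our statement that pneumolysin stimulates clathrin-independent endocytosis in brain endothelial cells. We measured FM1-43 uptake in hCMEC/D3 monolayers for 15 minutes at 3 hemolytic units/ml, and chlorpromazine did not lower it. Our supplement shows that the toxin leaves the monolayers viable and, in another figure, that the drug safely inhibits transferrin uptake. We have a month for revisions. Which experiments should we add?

Your most useful addition is a damage measurement in monolayers receiving both agents. Neither supplementary figure covers that condition. Chlorpromazine can turn a tolerated pneumolysin exposure into an injurious one and stop appearing inhibitory. The evidence is sparse and comes from glia, so your endothelium needs a direct check.

Begin with 3, 1.5, 0.75 and 0.375 units/ml, each with and without drug, plus both toxin-free controls. Count propidium iodide-positive cells as a share of all cells during those 15 minutes. A dose is informative if it stimulates uptake, leaves about 95% or more of cells unstained, and shows no drug-related rise in damage. Otherwise, adjust the dose or replace chlorpromazine.

Next, scale traces to their starting values, divide by the corresponding toxin-free traces, and compare areas within experiments. Use drug alone as the combination's reference.

Finally, repeat with validated dynasore treatment and potassium depletion, again monitoring injury. Keep your statement if all fail across informative doses. Withdraw it if they inhibit once the cells are intact.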